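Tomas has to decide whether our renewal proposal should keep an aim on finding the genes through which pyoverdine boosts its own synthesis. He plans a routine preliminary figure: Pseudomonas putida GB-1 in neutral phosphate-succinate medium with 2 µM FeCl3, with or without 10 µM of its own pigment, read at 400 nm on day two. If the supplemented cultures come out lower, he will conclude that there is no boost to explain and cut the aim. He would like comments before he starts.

This design would lead Tomas to cut an aim whose premise is sound. Ferric chloride at 2 µM induces pyoverdine synthesis in GB-1 in this medium, so his untreated cultures will outproduce his treated ones. Fresh ferrous sulfate at the same concentration holds synthesis to a negligible level for both days. Cultures given 10 µM pigment land at one intermediate level on either salt, which means that the control he picks determines the sign of his result. More replicates would only make him more confident in the wrong decision.

The figure needs a ferrous baseline. He should acid-soak his glassware for no less than two days and rinse it six to seven times with ultrapure water. A liter of the pH 7 medium takes 6 g K2HPO4, 3 g KH2PO4, 1 g (NH4)2SO4, 0.2 g MgSO4·7H2O and 4 g succinic acid. Pyoverdine goes in at 0, 1 and 10 µM. The iron follows, last in case it precipitates: 2 µM FeSO4·7H2O from a newly made, 0.2 µm-filtered solution for the main series, and 2 µM FeCl3 for a companion series.

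Each condition needs three 5 mL cultures, seeded with 10 µL of a loopful of cells suspended in 1 mL of medium. After two days at 150 rpm and room temperature, he should pellet the cells at 13,000 g for 5 minutes, convert supernatant A400 with ε = 19,000 M⁻¹ cm⁻¹, and take off the amount supplied. He can expect the 1 µM ferrous cultures to reach tens of micromolar.

One point bears on the wording of the aim. Added pigment is expected to convert Fe(II) to Fe(III)-pyoverdine, so the treatment probably changes the form of iron that the cells encounter too.

My recommendation is to keep the aim and build its preliminary figure on 0 versus 1 µM pyoverdine in fresh 2 µM FeSO4.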